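How many places in a picture attract people's memories of a dot? Fit four attracting points and you will get four, even if there are more, with neighbouring regions merged and their positions shifted. Whatever a model is told in advance, its remaining parameters will strain to accommodate.

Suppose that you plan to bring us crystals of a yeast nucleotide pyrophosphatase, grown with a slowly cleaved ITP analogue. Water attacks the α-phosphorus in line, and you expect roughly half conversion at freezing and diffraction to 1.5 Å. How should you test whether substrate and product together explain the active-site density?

That test requires you to specify a product pose, much as the memory model specifies a count. Should it omit a real oxygen position, the leftover density will push you toward a five-coordinate phosphorus. In one dUTPase, added product relaxes, while product generated in the crystal retains its inverted pose without ordered metal or leaving group. Your enzyme may do likewise.

We therefore advise making the reference by letting the same analogue co-crystals finish reacting. Supply no more analogue, allow about three divided by the observed rate constant, and bring several ages. Look for loss of the outer two phosphates, then model the survivor from omit maps. Bring an IMP soak for comparison. If the poses agree, either will serve. If they differ, check that the aged pose places an oxygen opposite the scissile bond, and use it in your mixture.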